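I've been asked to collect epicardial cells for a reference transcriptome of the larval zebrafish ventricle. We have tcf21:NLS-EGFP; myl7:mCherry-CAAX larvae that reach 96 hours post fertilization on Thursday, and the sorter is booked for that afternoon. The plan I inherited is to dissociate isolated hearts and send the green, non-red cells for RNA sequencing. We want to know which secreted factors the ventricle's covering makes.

That gate could discard cells I need. Some ventricular epicardial cells in these fish are faintly mCherry-positive, so rejecting red depletes the ventricle's contribution and probably favors the outflow tract. General epicardial markers would look fine either way.

Before sorting, I'll image intact siblings with enough sensitivity for dim red and locate the double-positive cells in single confocal sections. If they are epicardial, I'll collect live, EGFP-positive singlets including the faintly red ones. The size of the bias isn't established, so I'll count both kinds of cell by region.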